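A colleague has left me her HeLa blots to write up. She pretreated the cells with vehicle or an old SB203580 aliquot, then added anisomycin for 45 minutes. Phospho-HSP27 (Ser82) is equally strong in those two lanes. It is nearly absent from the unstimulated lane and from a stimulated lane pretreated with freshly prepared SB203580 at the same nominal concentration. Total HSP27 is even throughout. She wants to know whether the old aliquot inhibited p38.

If I rushed to blame another kinase for the surviving band, I would wrongly pass a failed treatment. That explanation belongs to cells, including some Rothmund–Thomson fibroblasts, that keep phospho-HSP27 despite p38 blockade and need checking by loss of the upper MK2 band. Here, fresh drug removes the signal under identical conditions, so HSP27 is reporting properly.

I will compare phospho-HSP27/total HSP27 across the lanes as usual. The old aliquot matches vehicle, so I will report that it failed to inhibit and recommend replacing it.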